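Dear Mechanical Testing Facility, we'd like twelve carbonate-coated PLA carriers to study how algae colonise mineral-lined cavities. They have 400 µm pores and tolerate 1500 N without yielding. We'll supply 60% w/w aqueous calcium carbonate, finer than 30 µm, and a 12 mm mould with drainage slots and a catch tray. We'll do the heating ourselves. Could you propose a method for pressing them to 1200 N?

Thank you for the details. Wet samples usually prompt worries about spills on the frame, but your tray takes care of that.

The slots matter for another reason. When a particle-rich mixture is forced towards small passages in an unsealed vessel, it may have only a brief period to get in before too much of its carrier liquid has gone.

We think that's the likely explanation for how your slurry behaves with PLA. On a standard compression program of 1–5 mm/min, water comes out and the load is reached, yet little coating results. Your algae would meet largely bare polymer, and you'd record their response as a response to mineral.

Since filling depends on how quickly the plunger moves, we propose 150 mm/min, within the useful range of 100–200 mm/min. We'll run in displacement control directly to 1200 N, about 10 MPa in your bore, without pauses or a gentle final approach. Please send a few spares, including one for you to section after heating and cleaning. We'll use the others to measure overshoot and lower the stop setting until the load peaks correctly at full speed.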